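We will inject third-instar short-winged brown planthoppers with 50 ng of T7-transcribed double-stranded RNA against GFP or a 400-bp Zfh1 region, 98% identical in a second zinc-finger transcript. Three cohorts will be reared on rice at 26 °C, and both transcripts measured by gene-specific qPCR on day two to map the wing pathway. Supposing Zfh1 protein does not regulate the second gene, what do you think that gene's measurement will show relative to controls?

Start with what else your Zfh1 RNA can bind once it is diced. At 98% identity, 400 bp contains only about eight mismatches. Even evenly spaced, they leave perfect stretches of roughly 45 to 50 bases, and more than half of all possible 21-nucleotide siRNAs will match the second transcript exactly. Planthoppers have strong systemic RNAi, so 50 ng should silence both. Gene-specific primers distinguish the transcripts during measurement but cannot make the knockdown specific. Chance short matches to other genes are a much smaller concern, since they involve few siRNAs.

Wounding, injection buffer, T7 by-products and the general response to double-stranded RNA could also shift expression, but your GFP group shares these, along with the rice and temperature. It does not control for the shared sequence.

I expect the second transcript to be clearly reduced relative to GFP controls on day two, possibly almost as much as Zfh1, through direct cross-silencing. That would mimic Zfh1 acting upstream, and any wing change could come from either gene. To map the pathway, use two non-overlapping Zfh1 fragments from divergent regions, perhaps the UTRs, sharing no stretches of about 19 bases or more with the second gene. Its expression should then match controls.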